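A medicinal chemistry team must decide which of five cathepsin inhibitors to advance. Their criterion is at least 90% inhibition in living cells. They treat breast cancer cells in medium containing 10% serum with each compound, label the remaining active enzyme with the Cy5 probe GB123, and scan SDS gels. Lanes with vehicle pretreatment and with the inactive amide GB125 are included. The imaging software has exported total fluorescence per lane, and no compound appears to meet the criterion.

Question 1. Why is the usual comparison of lane totals misleading?

Totals include serum albumin, which this non-quenched probe labels without its warhead. That signal survives SDS-PAGE and resists inhibitors, so good compounds look weak.

Question 2. Which lanes would reveal this?

Both GB123 and GB125 lanes should show a strong band near 66 kDa. A quenched probe would show only a faint one.

Question 3. How should the team decide?

They should measure each inhibitor-sensitive band at roughly 24–35 kDa that GB125 leaves unlabeled, calculate 100 × (1 − treated/vehicle), and reapply their criterion.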